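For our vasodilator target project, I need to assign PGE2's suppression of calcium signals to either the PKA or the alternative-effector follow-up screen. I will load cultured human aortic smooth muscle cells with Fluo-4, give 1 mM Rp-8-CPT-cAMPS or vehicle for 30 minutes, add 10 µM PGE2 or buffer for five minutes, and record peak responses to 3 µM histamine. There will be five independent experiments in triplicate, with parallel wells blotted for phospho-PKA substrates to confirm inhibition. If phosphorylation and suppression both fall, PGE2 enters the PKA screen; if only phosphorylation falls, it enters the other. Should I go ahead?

My weak point is the second branch, where phosphorylation falls but suppression survives. PGE2 acts on its receptors at nanomolar concentrations, so 10 µM is probably a hundred to a thousand times what half-maximal suppression needs. Rp-8-CPT-cAMPS competes with cAMP for PKA, and although 1 mM sounds overwhelming, only part of that gets into the cell, where it faces cAMP that may be very concentrated near the receptors. If a tenth of the available PKA activity is enough to suppress calcium, I could block 80% and see no rescue.

The blot would not warn me. It averages many substrates across the cell and could fade convincingly while the relevant target stays sufficiently phosphorylated. I don't know how much reserve these cells have, but it could easily be enough to send a PKA mechanism into the wrong screen. Five experiments in triplicate would only make that error reproducible.

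Dye saturation worries me less, since 3 µM histamine should be submaximal. The inhibitor could alter the histamine response itself, but my inhibitor-plus-buffer wells will show that and give the proper denominator. Adding more inhibitor would invite off-target effects, whereas lowering PGE2 eases the competition for the price of some extra wells.

I will therefore replace the single dose with a PGE2 series from 0.1 nM to 10 µM, with and without inhibitor, taking the parallel blots near half-maximal suppression and at the top dose. A consistent rightward shift or loss of suppression sends PGE2 to the PKA screen, even if 10 µM still works fully. It goes provisionally to the alternative screen only if the curve stays put while PGE2-induced phosphorylation at the submaximal dose is essentially abolished.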